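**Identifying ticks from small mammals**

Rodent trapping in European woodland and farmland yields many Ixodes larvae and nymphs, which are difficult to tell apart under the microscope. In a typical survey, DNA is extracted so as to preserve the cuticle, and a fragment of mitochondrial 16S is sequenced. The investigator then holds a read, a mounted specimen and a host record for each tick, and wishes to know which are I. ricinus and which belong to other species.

Adopting the name of the closest database record is unsafe, even when the match is perfect and the record is a complete mitogenome. The 16S region of JN248424.2, labelled *I. ricinus*, matches *I. acuminatus*. Used as the only *I. ricinus* reference, it would give that name to the wrong ticks and could leave real *I. ricinus* unassigned. No identity threshold prevents this, so references are audited before use.

1. List the species plausible for the hosts and region, with synonyms, and record which lack sequences for each marker. A species without references cannot produce a warning hit.
2. Assemble several independent sequences per species, preferably from morphologically identified vouchers. Sequence additional vouchers to close gaps.
3. Align queries and references across the exact amplified region, and construct a bootstrapped maximum-likelihood tree per marker. This is the central check: each reference, including every mitogenome, should cluster with independently identified members of its species.
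4. Remove misplaced or strongly outlying references pending verification. Among verified records, calculate p = differing sites / compared sites, and place cutoffs in the gap separating within-species from between-species distances.
5. Measure each query against the remaining records with its best hit's name. A lone perfect match among distant records casts suspicion on that reference.
6. Examine morphology and sequence a second marker. COI, although also mitochondrial, helps because it brings in different reference records. Where host or morphology conflicts with a hit, investigate both the record and contamination.

Name the species when the evidence agrees. Otherwise, enter a provisional name and retain the voucher. Validate the completed database with known specimens excluded from its construction.

One anomalous record says little about how frequent such problems are, and its cause is unresolved. Divergent sequences may also represent real lineages, while hybrids and species with shared mitochondria can be resolved only with nuclear evidence.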